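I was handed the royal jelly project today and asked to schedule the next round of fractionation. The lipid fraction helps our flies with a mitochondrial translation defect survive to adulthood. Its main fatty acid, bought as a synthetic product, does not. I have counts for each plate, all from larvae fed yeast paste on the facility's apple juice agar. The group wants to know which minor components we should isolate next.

Counts like these arise from everything a larva meets, so each reflects a supplement's help, its harm and its interactions with the plate. Juice agar usually contains nipagin, which can hurt mitochondria. In our mutant, that stress plus a little toxicity from the synthetic acid could wipe out a real rescue. The lipid fraction working on the same agar doesn't reassure me, since it may be gentler. I could spend months chasing minor components when we already own the right one.

First I'll get the agar and paste recipes and mark every additive that might burden mitochondria. Assuming nipagin is there, I'll have plates poured with and without it. Each kind gets unsupplemented paste, synthetic acid or lipid fraction, dosed and delivered exactly as before. I mustn't skip unsupplemented paste on nipagin-free agar, or I could credit the acid for mere relief from the preservative.

Healthy larvae go on the same diets, because even a slight dip in their survival would hint that the preparation does harm. That makes twelve conditions. At five plates of 25 first instars each, I need sixty plates to start, and more if the scatter is large. I'll use them fresh and score microbial growth.

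For each agar I'll take survival with the acid minus survival without it. The nipagin-free gain minus the ordinary gain is my estimate of masking, and its interval must come from variation among plates.

If the acid rescues without nipagin, it is sufficient there, and further fractionation depends on whether it falls short of the lipid fraction. If everything improves equally, nipagin is harmful but the gap remains unexplained. If the acid fails again, I'll check purity, dose and uptake, then plan fractions and combinations. I know this concern rests on one mutant and an untested mechanism, but a few weeks of plates is a small price.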